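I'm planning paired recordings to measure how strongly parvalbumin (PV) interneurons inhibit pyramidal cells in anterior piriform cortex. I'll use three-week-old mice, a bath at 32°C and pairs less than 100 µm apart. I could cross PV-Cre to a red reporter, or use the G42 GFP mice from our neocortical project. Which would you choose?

Most people would worry about keeping interneurons healthy in slices from older animals, but yours are young. My concern is that one option carries a label into a new region, where it may belong to other cells. Surface markers that purify glial progenitors from spinal cord, for instance, yield mostly neurons from embryonic rat dorsal forebrain. With G42, you would likewise measure another population's synapses and credit them to fast-spiking PV cells.

Make the cross, since about 95% of piriform PV-Cre cells stain for PV. The sparse G42 cells there are a different physiological type: they adapt, have input resistances near 450 MΩ and reach only about 70 Hz. Local PV-Cre cells are near 75 MΩ and reach about 190 Hz. Confirm PV staining in your cross, and run a short firing series on each presynaptic cell before testing its connection.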